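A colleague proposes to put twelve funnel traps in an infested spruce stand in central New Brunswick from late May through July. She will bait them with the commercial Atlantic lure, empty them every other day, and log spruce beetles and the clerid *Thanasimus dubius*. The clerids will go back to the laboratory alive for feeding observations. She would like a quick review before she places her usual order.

The Atlantic lure is a poor choice when the goal is simply to collect many spruce beetles in infested New Brunswick stands. For that job, funnel traps with MCOL, seudenol and spruce terpenes catch several times as many, and they would be the default. The site and the traps in this proposal fit that description, so the bait deserves a look.

Her purpose decides the matter, though. She needs *Thanasimus dubius* for the feeding observations. The Atlantic lure contains frontalin and catches several times as many of these predators as the MCOL and seudenol blend. Switching would leave her with under a fifth of the animals she is going out to collect, in exchange for extra bark beetles that she has not asked for. There is no reason to add a lure comparison.

She should record the bait with her counts and identify the *Dendroctonus* to species as usual, since eastern larch beetle also enters these traps. The plan is sound, and she should order the Atlantic lure as proposed.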